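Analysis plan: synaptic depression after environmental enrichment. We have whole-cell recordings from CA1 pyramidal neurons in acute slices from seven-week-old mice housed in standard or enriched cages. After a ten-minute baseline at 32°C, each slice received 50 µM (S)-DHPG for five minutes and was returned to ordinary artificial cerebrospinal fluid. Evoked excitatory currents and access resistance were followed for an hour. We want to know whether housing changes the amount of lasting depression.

We will analyze these recordings as usual. Plain washout is a concern when depression is induced with bath NMDA, which probably lingers and can leave some neurons irreversibly depolarized, so that only resistant cells are analyzed. That stimulus should be ended with the antagonist APV. Our agonist was DHPG, which acts on metabotropic glutamate receptors, so there is no residual NMDA to counter and ordinary washout is appropriate. We will apply standard recording quality criteria, normalize each cell's final ten minutes to its baseline, and compare housing groups with cells nested within mice.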